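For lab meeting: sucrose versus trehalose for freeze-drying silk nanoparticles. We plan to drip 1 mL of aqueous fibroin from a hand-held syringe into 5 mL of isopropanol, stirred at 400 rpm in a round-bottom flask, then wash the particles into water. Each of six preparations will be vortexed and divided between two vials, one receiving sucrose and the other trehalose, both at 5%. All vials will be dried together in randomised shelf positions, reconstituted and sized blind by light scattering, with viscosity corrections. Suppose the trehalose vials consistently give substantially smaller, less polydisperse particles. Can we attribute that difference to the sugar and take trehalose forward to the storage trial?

Let's start with what could differ between two vials apart from the sugar. Hand dripping gives variable drop sizes, the syringe may shed silicone oil, and isopropanol left after washing could alter both fibroin structure and freezing. But all of these enter before we vortex and split, so both members of a pair inherit them. They could spread our six preparations apart, but would not consistently hand trehalose the better particles. Randomised positions deal with uneven drying, and blinding deals with our own expectations.

Next we ask whether the sugars could change the reading without changing the particles. Both raise viscosity, which inflates apparent diameter, but they do so similarly and we correct for it. Their refractive indices at 5% are also nearly identical. Dissolved sugar scatters at an apparent size of about a nanometre, and sugar stocks can carry traces of larger particles. That can matter for a dilute solution of a small protein, but silk particles of around a hundred nanometres scatter so strongly that they should dominate at ordinary measuring concentrations.

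Are we comparing equal doses? The two sugars have the same anhydrous molecular mass, although trehalose usually comes as the dihydrate. If we ignored that water, we would have about 4.5% trehalose, a small shortfall that is unlikely to manufacture a substantial advantage.

The sugars may also differ in how much moisture they retain, how readily their cakes collapse and how they interact with the silk surface. Those are all routes by which the choice of sugar affects recovery under our drying cycle, so they belong to the effect we want to measure. Trehalose could crystallise over time if it takes up water, but that is a question for the storage trial itself.

There is little risk, then, that a large, consistent difference across six pairs is an artefact. We can attribute it to the sugar and take trehalose forward as planned.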